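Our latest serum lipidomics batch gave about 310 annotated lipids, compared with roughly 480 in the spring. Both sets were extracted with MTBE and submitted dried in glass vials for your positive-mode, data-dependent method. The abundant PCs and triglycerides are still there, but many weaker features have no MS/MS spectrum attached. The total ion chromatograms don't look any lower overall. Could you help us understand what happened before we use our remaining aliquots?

Most likely, the weaker lipids are still present but weren't selected for fragmentation. Data-dependent acquisition picks the strongest ions, so new background or altered settings can cost annotations without lowering the total ion chromatogram. Please keep your aliquots frozen, as we can probably diagnose this from the existing files.

The quickest test is to look for 20 to 30 of the missing lipids in the new raw data, using their spring masses and retention times. The results should separate these causes, likeliest first:

1. Background ions are taking the MS/MS scans. The lipid peaks will be present, but many fragmented precursors will also appear in the blanks. Repeats of 44.026 suggest PEG, while 74.019 suggests siloxanes from septa. An exclusion list helps, but removing the source is better, particularly if it also suppresses ionization. If you see siloxanes and your vials were pierced and then vortexed with MTBE, as on a syringe robot, solvent may be reaching the silicone behind the septum's PTFE face. In that case, try a full extraction blank with plain PTFE discs, using a conical side-port needle to avoid coring them.
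2. Our acquisition settings differed. If the peaks are just as strong and the blanks are clean, we should compare the trigger threshold, precursors per cycle, dynamic exclusion and any inclusion list, then restore the spring settings.
3. Weak signals have fallen below the trigger threshold. Abundant lipids and background dominate the total signal and can hide this. Low internal standards in both your samples and our instrument QC would point to source cleaning or calibration. If only your samples are low, we should check suppression, recovery and redissolving.
4. Processing changed. If the spectra exist in the raw files, reprocessing both batches together with the same settings and library should recover them.

Please send us both batch IDs and note any changes in solvent lots, tubes, caps, automation, serum volume or storage. After correcting the likely cause, we should test leftover extract or spare serum alongside an extraction blank before you commit more samples.

You may not need to re-extract at all. Where the precursor peaks are sound, we can quantify those and confirm their identities by reinjecting pooled extract with an inclusion list from the spring data.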